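A nickel column is supposed to capture proteins by their histidine tags. Some tagged proteins carrying positively charged peptides flow straight through despite being soluble. The tag is possibly buried, although clumping could also explain it.

An antibody specific for a protein's uncut precursor can leave vesicles unstained, suggesting that their contents have been cleaved. Yet this also happens in cells with no detectable cleaved form, possibly because a fold or partner covers the site. Failure to bind establishes neither absence nor conversion.

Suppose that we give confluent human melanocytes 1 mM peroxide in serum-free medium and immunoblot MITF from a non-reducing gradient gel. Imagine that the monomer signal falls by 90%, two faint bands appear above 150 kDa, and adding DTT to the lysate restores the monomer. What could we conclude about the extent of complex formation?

Calculating one form from another's disappearance assigns every unrecognised molecule to the wrong category.

| Case | Binder | Possibly concealed | Tempting inference |
|---|---|---|---|
| Column | Nickel | Tag | Little protein was made |
| Vesicles | Antibody | Precursor segment | The protein was cleaved |
| Blot | Antibody | Site on oxidised monomer | The protein joined complexes |

A claim of 90% complexed could thus be far too high. Most MITF can remain at monomer size, undetected until reduced, probably because a reversible modification obstructs the antibody. Recovery with DTT cannot distinguish this from release out of complexes. Report only a reversible loss of monomer immunoreactivity and the appearance of larger species.

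For proportions, use a diagonal gel. Separate thiol-blocked lysate without reductant, treat the excised lane with 500 mM DTT at 65 °C for 15 minutes, run it across a second gel, and blot. Divide the monomer-height signal lying off the diagonal by all the signal at that height to approximate the complexed share.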